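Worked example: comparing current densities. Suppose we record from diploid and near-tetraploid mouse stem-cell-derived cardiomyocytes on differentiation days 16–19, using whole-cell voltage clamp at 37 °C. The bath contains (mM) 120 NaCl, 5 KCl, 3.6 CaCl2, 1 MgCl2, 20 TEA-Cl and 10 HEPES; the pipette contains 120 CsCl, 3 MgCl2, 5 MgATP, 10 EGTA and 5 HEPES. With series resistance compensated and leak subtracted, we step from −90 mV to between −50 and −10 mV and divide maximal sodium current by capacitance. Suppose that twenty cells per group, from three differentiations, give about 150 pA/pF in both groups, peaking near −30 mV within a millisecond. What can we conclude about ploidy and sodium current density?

We can conclude that near-tetraploidy makes no detectable difference to peak sodium current density at this stage of differentiation. Dividing by capacitance corrects for membrane area, so if the near-tetraploid cells are larger, they carry proportionally more total sodium current.

The bath contains no calcium channel blocker, so we should ask whether calcium current contributes to the peak. To conceal a real difference, it would have to be a sizeable part of 150 pA/pF. L-type current is roughly 10 pA/pF at its maximum near 0 mV, and is only slightly activated at −30 mV within a millisecond. Any T-type current adds roughly a few pA/pF at most. The measured peak is therefore overwhelmingly sodium current, and its timing and voltage are consistent with a reasonably controlled clamp.

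We report the difference between groups with a confidence interval that accounts for the three differentiations. Within that precision, both cell types maintain the same sodium current per unit of membrane.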